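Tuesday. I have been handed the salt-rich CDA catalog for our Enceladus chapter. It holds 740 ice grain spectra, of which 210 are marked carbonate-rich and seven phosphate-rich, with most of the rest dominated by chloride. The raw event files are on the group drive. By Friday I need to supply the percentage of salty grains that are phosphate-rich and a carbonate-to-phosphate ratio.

The natural first move is to discard noisy spectra, require coverage of 125, 165 and 187 u, and divide. But that only ensures I could see phosphate in grains already cataloged. What decided whether they got in?

Recording begins on the impact charge or on an abundant ion's arrival. For salty grains that ion is usually Na⁺, so a defining line of the class goes unrecorded. Carbonate and chloride grains have clusters to fall back on. Phosphate grains lack those, so my 740 may draw on both modes while my seven draw on one. With only around a third impact-triggered, I would be low by a factor approaching three.

So I will first tag each event's mode from the metadata, or from the presence of the early lines, and make a table of subtype by mode. Calling the impact-triggered total N, I get f = N/740. If all seven fall in that group, luck would produce this with probability f^7. If five or six do, I need the binomial tail.

If luck looks implausible, I will work entirely within those N spectra. With k phosphate members, p = k/N and the standard error is √[p(1−p)/N], although an exact binomial interval suits so few events better.

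The raw ratio of 30 to 1 is probably too high as well. I must recount the impact-triggered carbonates and divide by k, since multiplying 30 by f is only approximate.

I will include 7/740, about 0.9%, as the cautious low figure and see whether the chapter's argument survives it.

The mechanism is plausible but rests on a handful of events. I can test it by cutting impact-triggered spectra just after Na⁺ and reclassifying, then hunting for phosphate among ion-triggered spectra outside the catalog. The chapter should also say that I will have overcorrected if phosphate grains fire the impact trigger more easily.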